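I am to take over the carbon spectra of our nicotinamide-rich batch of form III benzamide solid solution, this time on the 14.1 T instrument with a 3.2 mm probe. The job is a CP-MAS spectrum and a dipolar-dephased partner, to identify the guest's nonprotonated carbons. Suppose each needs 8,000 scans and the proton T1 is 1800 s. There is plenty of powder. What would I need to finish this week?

I need a shorter T1, since even optimal delays add up to over a year. Dry milling with CuCl2 can cut it about a thousandfold in this solid, whose form grinding favours. The evidence is thin, so I must measure the gain at our field.

I'll ball-mill spare portions at 30 Hz for 30 minutes, with and without 1.6 mol% anhydrous CuCl2, as milling alone might do. I'll compare diffraction, linewidths and T1, including long delays, against untreated powder. If one is fast, sharp and structurally unchanged, I'll run it at 1.3 times T1, favouring the copper-free one.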